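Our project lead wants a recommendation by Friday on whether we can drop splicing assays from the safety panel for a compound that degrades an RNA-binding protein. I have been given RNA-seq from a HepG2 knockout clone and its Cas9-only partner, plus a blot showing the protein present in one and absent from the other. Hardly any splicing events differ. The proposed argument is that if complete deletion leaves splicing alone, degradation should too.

The compound will act on cells with a normal supply of this protein, so I need to know whether our comparison started from there. The blot has no parental lane. Selection can yield a healthy control with a visible band and only a little protein. If ours has a tenth of the usual amount, a linear 30-point splicing change would appear as three points, and I could cancel an assay we need.

I will request one blot with both clones, any sibling controls, a loading marker and a parental HepG2 dilution series. I have no good estimate of how common low expression is, but checking is cheap. I also want spliced/(spliced + unspliced) from parental RNA, including several known targets.

If the control matches the parent, those targets respond, and acute depletion in parental cells changes little else, I can support trimming the panel. If it is low, we need better controls and graded rescue to the parental level. For Friday, my advice is to keep the assays, because an effect of removing normal amounts has not been excluded.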